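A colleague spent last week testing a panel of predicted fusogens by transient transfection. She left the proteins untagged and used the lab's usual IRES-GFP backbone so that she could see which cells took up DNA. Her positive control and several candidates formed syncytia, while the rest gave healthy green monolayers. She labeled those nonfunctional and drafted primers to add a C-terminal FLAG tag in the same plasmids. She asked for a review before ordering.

Every one of her "nonfunctional" calls comes from a transcript that also carries IRES-GFP. Leaving the proteins untagged was sensible, but the cassette alone can make a marginal fusogen score as dead. It may reduce upstream expression below what fusion requires, which independently translated GFP would not reveal. That explanation is unconfirmed, and how widely the effect occurs is unknown, so her own plasmids will have to settle it. Her positive control cannot, because a strong protein may withstand a handicap that defeats a weak one.

She should set the FLAG primers aside and first clone each candidate untagged and alone on its transcript, all in one backbone, starting with the negatives. These plasmids should decide the activity calls. Even a short tag can reduce fusion or misdirect a protein, so tagging the existing constructs would compound the uncertainty. Her clear positives stand, although ranking them requires the new format.

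For the repeat, a separate GFP plasmid in sister wells will report transfection. Mixing it into the test wells is acceptable once she has shown that weak positives still fuse that way. She should include 293T or Cos7 cells and run empty vector and a known fusogen in every line. A negative means nothing in a line where the known fusogen fails.

After staining nuclei and F-actin, she should score syncytium frequency and size. Each diameter is the mean of two measurements, taken for at least 30 syncytia over four wells, and constructs are compared with Kruskal-Wallis and Dunn's tests.

The IRES plasmids remain useful for transcript presence, and FLAG versions can later show protein expression and location. Each first needs comparing with its own plain counterpart at matched times, such as 18 and 48 hours.

A candidate that reproducibly fuses in only some formats should be reported as fusogenic with construct-dependent detection. One that fails throughout has no detectable fusion under those conditions, and its expression and surface delivery should be examined next.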